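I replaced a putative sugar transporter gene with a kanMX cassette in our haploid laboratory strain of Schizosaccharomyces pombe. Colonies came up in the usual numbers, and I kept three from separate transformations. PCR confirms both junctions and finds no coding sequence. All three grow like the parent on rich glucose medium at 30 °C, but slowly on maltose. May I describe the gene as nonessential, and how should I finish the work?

Yes, you can describe it as nonessential on rich glucose medium at 30 °C.

Matching knockouts can mislead when the parent is a heterozygous diploid. There, editing or selection for survival can leave every clone homozygous across much of a chromosome, so both viability and phenotype may depend on the altered background. Your strain is haploid. It has no heterozygosity to lose, and a genome-wide search for that loss would tell you nothing.

Finish in the ordinary way. Measure replicate growth curves for the parent and the three deletions on both sugars. Put the gene back under its own promoter, and compare that strain with a deletion carrying the empty vector. Restored growth on maltose ties the defect to the missing gene. Report your PCR evidence, the number of independent isolates and the growth conditions.

Suppressor mutations and aneuploidy remain possible in haploids, but normal recovery and consistent growth give you no particular reason to suspect them. Investigate if faster-growing colonies appear or the add-back fails to rescue.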